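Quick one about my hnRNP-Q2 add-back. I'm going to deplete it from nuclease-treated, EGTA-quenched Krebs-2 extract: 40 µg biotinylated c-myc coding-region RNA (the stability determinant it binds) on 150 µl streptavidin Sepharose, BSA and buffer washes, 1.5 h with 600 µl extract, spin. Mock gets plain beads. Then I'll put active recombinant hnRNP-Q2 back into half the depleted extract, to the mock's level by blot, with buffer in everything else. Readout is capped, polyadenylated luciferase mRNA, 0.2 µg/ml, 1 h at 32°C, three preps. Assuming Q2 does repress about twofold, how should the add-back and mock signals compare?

The add-back should match the mock only if Q2 is the sole relevant thing the beads remove. Here the bait is an RNA, and the c-myc coding-region determinant binds several proteins, including IGF2BP1, YB-1, hnRNP U and DHX9. Nuclease treatment has also freed general RNA-binding proteins from their endogenous messages, making them available for capture. Plain beads reproduce none of this loss.

The scale is substantial. For a bait of roughly 250 nucleotides, 40 µg is about 0.5 nmol, or 0.8 µM in the extract, and each molecule can carry several proteins. That is enough to remove a considerable share of even an abundant protein such as YB-1. Because YB-1 packages mRNA and represses translation at high protein-to-mRNA ratios, its loss should matter with only 0.2 µg/ml reporter, and could rival the twofold effect of Q2. Recombinant Q2 will not replace it.

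Loss of stimulatory factors such as PABP, or bait RNA leaching into the extract, could push the signal down instead. EGTA keeps the micrococcal nuclease from destroying the bait, but does not prevent either effect. These make the net size and even the direction less certain, although loss of repressive packaging proteins is the likelier main effect.

The add-back will therefore most likely remain above the mock, even with Q2 fully restored by blot. It should give roughly half the signal of depleted extract plus buffer, provided Q2 acts similarly without its partners. For illustration, if mock is 1 and depletion gives 4, add-back would give about 2. That gap would not mean the recombinant protein is defective, and the depleted-to-mock ratio should not be credited to Q2 alone. Blot the extracts and beads for YB-1, IGF2BP1 and PABP, and for a rescue that should return to mock, use anti-Q immunodepletion with a control antibody.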